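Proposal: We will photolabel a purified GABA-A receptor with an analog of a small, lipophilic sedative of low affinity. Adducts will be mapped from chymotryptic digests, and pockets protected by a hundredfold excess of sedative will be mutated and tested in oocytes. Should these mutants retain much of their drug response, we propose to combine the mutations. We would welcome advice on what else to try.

Review: Every candidate in this plan must pass a single test before anything else is learned about it. When some true cases lack the tested property, all of them are lost together, and further work on the survivors cannot recover them. Mammary biologists meet this when they count progenitors by visible organoids: wells that look empty can hold small, productive clones, which only replating reveals.

Your empty-looking wells are the unprotected adducts. A residual response could come from one of them, and combining mutations in the protected pockets would leave it untouched. You might then wrongly decide that the remaining effect needs no binding site.

A hundredfold excess of parent can fail to protect a real site. This rests on one protein, and tighter probe binding is only a possible explanation, but it justifies keeping such sites as unresolved. Retain your protected sites as first choices, and revisit the rest. Titrate the probe from about 3 to 100 μM, and shortlist reproducible adducts that appear at low concentrations and saturate. Where structures or functional data support a pocket, dock both probe and sedative, searching one or two helical turns from the label. Mutate that lining next, recording baseline currents as well as drug response.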